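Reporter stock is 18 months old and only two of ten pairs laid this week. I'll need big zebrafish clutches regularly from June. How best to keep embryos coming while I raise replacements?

Outcross your reporter males to young wild-type females, ideally 4 to 12 months old. At 18 months the females are usually the main limitation, and males often remain fertile well beyond that, so this may restore big clutches straight away. Homozygous males give all carriers and hemizygous males give half, so sort by fluorescence and allow for a dimmer signal if you normally use two copies.

This week, set up each male with one or two proven females, and try the old females with young wild-type males. Include a few young wild-type pairs as well. If those also fail, check temperature, water quality, feeding and stray light at night before blaming age. Record clutch size and fertilization, and keep the good performers in their own tank.

Start replacements from the first good clutches, including this week's if you still have them. They usually breed at about three months but need four or five to give big clutches reliably, so aim for fish born by January or February. If that isn't possible, plan on outcrosses covering the start of June, and reserve the females now. Raise 50 to 60 carriers from several parents, choosing embryos with bright, correct expression, and start a second batch a month later in case the sex ratio is skewed. Rotifers early on, frequent feeding and thinning juveniles to about five per liter will speed growth.

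Meanwhile, feed the adults two or three times daily, including brine shrimp, and allow two weeks to see a benefit. Split them into two or three groups so that each spawns every week or two, since long rests can leave females egg-bound. Set up in the evening with dividers, then pull them at lights-on in fresh, shallow water with the insert tilted.

If the males won't mate even with young females, use their sperm for IVF and freeze some, or request embryos from another lab. From then on, raising a generation every six to nine months will prevent another gap.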